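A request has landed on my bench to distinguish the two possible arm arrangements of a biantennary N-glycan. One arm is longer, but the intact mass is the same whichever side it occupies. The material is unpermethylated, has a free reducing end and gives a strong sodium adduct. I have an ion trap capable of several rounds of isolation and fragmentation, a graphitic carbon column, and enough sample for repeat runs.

The spectra I need arise because a sodiated glycan undergoes cross-ring cleavage mainly at its reducing sugar, shedding 60, 90 or 120 Da in proportions that reflect the linkage. Making the branching mannose that sugar, with only the long arm attached, takes two cuts. Their order also affects the proportions, so it has to be part of my interpretation.

1. I will isolate the sodium adduct, remove the core GlcNAcs to form a C ion, and remove the short arm, writing down that order. Both cuts are necessary because a mannose that is still branched yields little of these losses.

2. I will fragment the product using helium at 30–40% normalized collision energy and measure all three losses. If an isobaric fragment with another linkage is isolated alongside it, I will disregard the loss it supplies.

3. I will choose the reference by route, which is the step that matters most. A long 6-arm should give 60:90:120 near 4 : 6±1 : 1±0.5 here, because the 3-arm left last. The usual 5 : 3.5±1 : 1±0.5 belongs to ions that lost the core last or were never branched. A long 3-arm requires a 90 Da loss at least fivefold above each of the others. Going by peak height could give me the wrong arm, and subtracting the usual pattern could produce a phantom isomer with nearly a third of the signal.

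4. I will repeat from the intact molecule with the cuts reversed. For a long 6-arm, 90/60 should drop from around 1.5 to around 0.7.

5. I will consider a mixture if 90 overshoots its route's range without dominating fivefold. I cannot exclude a minor isomer with tolerances this broad.

6. If the column gives two peaks, I will collect both separately and reinject after six hours at room temperature. Anomers will each restore the original pair.

The ratios derive from one linear trap, and the order effect from one standard, so I will first put a known glycan through both routes. I will not carry these numbers over to protonated, negative or permethylated ions.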